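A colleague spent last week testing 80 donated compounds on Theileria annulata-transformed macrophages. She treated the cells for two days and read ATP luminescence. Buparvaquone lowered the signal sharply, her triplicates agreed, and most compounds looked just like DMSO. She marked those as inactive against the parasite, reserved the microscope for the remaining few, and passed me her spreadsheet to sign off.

The luminescence comes almost entirely from macrophage ATP, and these cells can grow normally for days while a compound cuts their parasite load about as far as buparvaquone does. Her negatives could therefore hide hits, just as her positives could merely poison macrophages. Good triplicates resolve neither problem.

I asked her to replace "inactive" with "antiparasitic activity not determined" and image all 80 beside both controls. Using DAPI and H3K18me1 staining, she should count parasite nuclei in at least 50 cells per condition in three experiments, then rank compounds by 1 − (treated nuclei per cell / DMSO nuclei per cell).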